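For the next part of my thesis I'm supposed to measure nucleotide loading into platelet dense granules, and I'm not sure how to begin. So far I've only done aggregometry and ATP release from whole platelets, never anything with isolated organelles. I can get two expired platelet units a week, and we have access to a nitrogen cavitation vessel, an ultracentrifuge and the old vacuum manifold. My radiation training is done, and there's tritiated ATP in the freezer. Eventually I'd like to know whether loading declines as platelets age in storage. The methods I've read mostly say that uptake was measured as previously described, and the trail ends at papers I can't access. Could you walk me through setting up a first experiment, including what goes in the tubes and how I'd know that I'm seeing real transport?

Start by measuring bafilomycin-sensitive uptake in a crude granule fraction.

1. Wash platelets with PGE1, then cavitate in cold 0.3 M sucrose, 20 mM HEPES (pH 7.2), 1 mM EGTA and protease inhibitors (try 1,200 psi, 15 minutes).
2. Clear at 1,500 g for 10 minutes, then pellet at 15,000 g for 20.
3. Mix 100 µg protein in 200 µl sucrose/HEPES with 5 mM KCl, 2 mM magnesium gluconate and 1 mM neutralised ATP (2 µCi).
4. Incubate triplicates at 37°C for 0, 2, 5 and 15 minutes, with and without 200 nM bafilomycin.
5. Filter through 0.45 µm nitrocellulose, wash rapidly with cold buffer and count.

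Real transport rises with time and is lost with bafilomycin, FCCP or detergent. If it's weak, check pumping with acridine orange and enrich on a density gradient. The ageing study will need fresh units sampled throughout storage.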